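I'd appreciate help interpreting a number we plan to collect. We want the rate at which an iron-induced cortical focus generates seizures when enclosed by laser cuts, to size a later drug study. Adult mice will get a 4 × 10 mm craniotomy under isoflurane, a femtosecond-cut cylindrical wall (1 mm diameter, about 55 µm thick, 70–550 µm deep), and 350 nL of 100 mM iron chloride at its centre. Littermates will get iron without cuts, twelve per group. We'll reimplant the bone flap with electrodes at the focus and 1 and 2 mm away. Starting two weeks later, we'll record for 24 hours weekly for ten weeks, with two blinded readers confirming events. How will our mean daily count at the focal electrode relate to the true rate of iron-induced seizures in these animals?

I first wonder whether injury adds seizures of its own. The wall occupies roughly 0.08 µL around a 0.38 µL core, whereas the injection delivers 35 nmol of iron in 0.35 µL, a concentrated and persistent oxidative insult. Surgical seizures mostly subside within days, well before recording begins. To inflate the count by a quarter, injury would need to cause one chronic seizure for every four from iron. That seems unlikely from a fine cut and surface surgery, although only iron-free animals could measure it.

Next I compare volumes. With about 20% extracellular space, the injection could spread through roughly 1.75 µL, a radius of 0.75 mm, so some iron will probably pass the wall. Exposure should still peak centrally, and the outer electrodes would reveal seizures starting elsewhere.

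Sampling covers one day in seven, totalling 120 mouse-days per group. Seizures lasting seconds to minutes will not saturate the count, and clustering adds scatter without systematic bias.

I therefore expect the mean daily count to approximate the true rate of iron-induced focal seizures over the recorded weeks. I would size the drug study from the cut group's mean and between-mouse variation, using the weeks that match the intended treatment window.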